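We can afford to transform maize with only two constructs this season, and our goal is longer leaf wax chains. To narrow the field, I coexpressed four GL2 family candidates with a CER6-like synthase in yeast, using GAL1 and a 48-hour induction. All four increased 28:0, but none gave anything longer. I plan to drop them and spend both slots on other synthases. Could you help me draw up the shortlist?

Yeast profiles arise from your proteins working with host enzymes under one expression regime, and two days on galactose can hide extension by maize pairs. Keep all four candidates until you have retested them. Express each pair from high-copy GPD plasmids in a wild-type diploid, using selective glucose medium at 30°C for 72 hours. Include empty-vector and single-gene controls, and verify that trace 30:0 is detectable. Shortlist pairs making a longer product that every control lacks, then confirm in a second diploid. Negatives remain provisional, and the plants provide the final test.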